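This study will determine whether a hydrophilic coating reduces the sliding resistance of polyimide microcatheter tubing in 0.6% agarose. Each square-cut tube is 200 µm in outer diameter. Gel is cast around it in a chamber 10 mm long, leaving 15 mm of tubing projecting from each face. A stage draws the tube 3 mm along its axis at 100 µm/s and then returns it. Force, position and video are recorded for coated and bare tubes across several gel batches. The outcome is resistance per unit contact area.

The essential step is to compare steady sliding force between coated and bare tubes within each gel batch, so that batch differences are not credited to the coating.

Treating that force as friction would be unsafe if a tip were advancing through intact gel. Thin, sharp tips tend to cut straight at nearly level force over short distances, while blunt ones can produce conical cracks and compression that multiply the slope by tens. Such experiments need crack imaging as well as a friction measurement. Here, both ends remain at least 12 mm outside the gel throughout the stroke. Their square shape plays no part, and a standard sliding analysis applies.

1. We will subtract the force recorded while moving a tube through an empty chamber.
2. We will report the initial breakaway peak separately, because it includes adhesion formed during casting.
3. We will average the force magnitude F between 1 and 2.5 mm of outward travel.
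4. We will calculate interfacial shear stress as τ = F/(πdL), where d is tube diameter and L is embedded length. The contact area stays at about 6.3 mm², and force in mN gives stress in kPa.
5. We will average the tubes in each condition within each batch and take the logarithm of the coated-to-bare ratio. We will calculate the mean and its 95% t interval across batches, then convert both back to ratios.
6. We will exclude runs only when video shows the grip or the whole block slipping, and we will report every exclusion.

Agarose force measurements do not agree well across laboratories, so anyone using this plan should check repeatability with their own bare tubes first. Our conclusions will cover sliding at this speed in this gel. Predicting insertion force would require separate tests with the tip entering the material.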